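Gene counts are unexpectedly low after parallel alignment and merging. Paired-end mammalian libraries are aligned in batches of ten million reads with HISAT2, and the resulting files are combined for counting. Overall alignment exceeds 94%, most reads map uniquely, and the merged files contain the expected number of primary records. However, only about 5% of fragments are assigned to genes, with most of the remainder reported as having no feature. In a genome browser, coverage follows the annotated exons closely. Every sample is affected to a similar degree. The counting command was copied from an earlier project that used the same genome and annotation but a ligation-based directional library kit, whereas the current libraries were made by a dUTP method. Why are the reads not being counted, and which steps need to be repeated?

The strandedness setting is almost certainly reversed. Ligation-based kits usually produce read 1 in the sense orientation, whereas dUTP libraries produce it antisense, so the copied command looks for genes on the wrong strand.

Use -s 2 in featureCounts (with -p --countReadPairs), or --stranded=reverse in HTSeq. To confirm, count one BAM with all three strand settings. Reverse and unstranded should both assign far more fragments, typically 60 to 80% for poly(A) libraries. If all three remain low, check that chromosome names match between the BAM and annotation.

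Only counting and downstream analyses need repeating. The alignments and merged files can stay. If an incorrect --rna-strandness was also passed to HISAT2, it affects XS strand tags, which these counters ignore. Realign with RF only if transcript assembly, such as StringTie, is planned.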